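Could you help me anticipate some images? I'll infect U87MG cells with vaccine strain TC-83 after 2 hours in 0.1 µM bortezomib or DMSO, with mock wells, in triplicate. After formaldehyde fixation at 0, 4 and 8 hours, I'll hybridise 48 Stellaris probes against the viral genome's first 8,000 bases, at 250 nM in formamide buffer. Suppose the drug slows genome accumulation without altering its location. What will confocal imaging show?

If these images misled you despite dark mock wells, one explanation would be probes binding something present only during infection, such as an induced host transcript. Mock wells cannot reveal that. However, a Stellaris spot needs many probes gathered on one molecule, and an unrelated RNA is unlikely to match more than one or two of 48 short sequences in formamide. Stray binding should give a faint haze, far below the signal from replicating alphavirus RNA. An unrelated virus would face the same sequence barrier.

A closer match is the virus's own subgenomic RNA, which begins at around base 7,500 and so overlaps the end of your target region. With even spacing, roughly three probes would bind it, against 48 on the genome. A severalfold molar excess could add noticeable diffuse cytoplasmic signal, but few convincing spots. Because it also depends on replication, it is unlikely to reverse the comparison. Check the probe coordinates and drop any overlapping ones if you want strictly genomic measurements.

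You should therefore see only background in mock wells, and little or nothing at 0 hours beyond occasional spots from incoming virus, with both treatments looking alike. By 4 hours, infected DMSO cells should show cytoplasmic puncta, and by 8 hours much brighter, more crowded signal that may merge into patches, with nuclei largely dark. Bortezomib-treated cells should show the same cytoplasmic distribution with fewer spots and less total fluorescence, probably most clearly at 8 hours, and fewer cells may exceed your detection threshold. Individual genomes will be no dimmer, so a sparser pattern reflects lower abundance and should not be read as relocation. Set the exposure on the 8-hour DMSO wells to avoid saturation, keep it fixed, and compare integrated intensity per cell once spots overlap.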